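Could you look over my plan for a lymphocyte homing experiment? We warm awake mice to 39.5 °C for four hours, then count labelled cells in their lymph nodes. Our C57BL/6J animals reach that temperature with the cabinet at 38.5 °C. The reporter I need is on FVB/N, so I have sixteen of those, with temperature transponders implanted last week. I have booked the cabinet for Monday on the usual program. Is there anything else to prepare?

Use Monday to find a setting for FVB/N, starting several degrees below your usual one. Strains can need air temperatures about 5 °C apart to reach the same body temperature. C58/J mice hold 39.5 °C at just 33.5 °C and pass 40 °C on your program, although they rest cooler than C57BL/6J. Baseline readings therefore cannot tell you where FVB/N will fall.

Agree these precautionary steps with your veterinarian.

1. Put two or three mice in at about 33.5 °C, with humidity near 30%.
2. Scan them every five minutes until stable, then at least every twenty.
3. Add 0.5–1 °C only after they level off below target. Turn the cabinet down if the warmest nears 40 °C.
4. Remove and cool any mouse that reaches 40.5 °C or looks distressed.
5. Adopt the setting that keeps each animal between 39 and 40 °C for the whole session.

You may end up back at 38.5 °C. Approaching from below costs a little time, whereas starting there could injure the mice and leave you measuring cell traffic during heat stress.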